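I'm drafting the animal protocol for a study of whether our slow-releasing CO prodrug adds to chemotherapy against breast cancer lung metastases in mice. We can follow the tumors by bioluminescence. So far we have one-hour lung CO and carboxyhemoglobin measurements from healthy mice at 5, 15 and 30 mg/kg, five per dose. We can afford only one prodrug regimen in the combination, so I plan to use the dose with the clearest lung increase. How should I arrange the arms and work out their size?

Settle the regimen by tumor response first, because both the arms and their size depend on it. Untreated lung contains roughly 10 pmol/mg of CO and varies between mice by 1 or 2. An effective dose can disappear within that spread. Picking the clearest increase favors your highest dose, and any needless toxicity could make a useful combination look unworkable.

1. Establish which doses healthy mice tolerate. Use carboxyhemoglobin for safety only, as it forecasts efficacy poorly.
2. Pilot those doses in your tumor model for two to four weeks, beginning with about six mice per group. Give each a comparator receiving the equivalent CO-depleted product.
3. Include once-weekly and three-times-weekly groups together, with identical weekly amounts. Splitting may help, but the evidence is thin.
4. Take weekly images and fit log(signal) = a + b×day + c×treatment + d×day×treatment, using generalized estimating equations with mouse as the cluster. A negative d means slower growth on prodrug.
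5. State in the protocol that you will use the lowest tolerated dose for which d is large enough to matter and its upper 95% confidence limit is negative. Corroborate this with lung sections and a marker such as nuclear SP1, which is not validated to select a dose alone.
6. Build four arms around that regimen: depleted product, prodrug, chemotherapy plus depleted product, and chemotherapy plus prodrug. Check that the combination is tolerated. The last two arms answer your question.
7. Estimate mice per arm as 16×(SD/difference)². Use the standard deviation of individual growth slopes from the pilot and the smallest added slowing you care about. Allow for losses and for the uncertainty of a small pilot.

Include the lung CO values as descriptive data. Flat readings from five mice at one time would not establish failed delivery, and a rise becomes useful for selection only if it proves to follow response in your model.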